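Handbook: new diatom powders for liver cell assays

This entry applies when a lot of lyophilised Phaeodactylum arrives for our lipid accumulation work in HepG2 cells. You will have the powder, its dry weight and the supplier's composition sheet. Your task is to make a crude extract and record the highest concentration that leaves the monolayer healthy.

1. Before disruption, gently suspend the powder in isotonic medium at 10% w/v, pellet slowly and repeat. Direct homogenisation carries over residues, possibly salts, that can greatly exaggerate toxicity.
2. Restore the volume and bead-beat at 4°C to release the cell contents.
3. Titrate beside unwashed extract and both washes for the full exposure, because the benefit varies between powders. Rewash if the second wash harms cells.
4. Check the washes for protein and pigment, since leakage also lowers toxicity.
5. Dose at half the washed limit for a margin, and confirm viability.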